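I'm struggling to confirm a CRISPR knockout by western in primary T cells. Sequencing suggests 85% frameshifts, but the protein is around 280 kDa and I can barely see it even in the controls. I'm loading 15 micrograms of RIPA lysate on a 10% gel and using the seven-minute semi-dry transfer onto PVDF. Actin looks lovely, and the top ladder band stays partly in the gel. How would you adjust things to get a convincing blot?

Your best bet is poor transfer. A 280 kDa protein barely enters a 10% gel, and seven minutes won't get much of it out, as the stranded ladder band suggests. Actin transfers easily, so it tells you little here.

Switch to a 3 to 8% Tris-acetate gel, or a 6% Tris-glycine gel, and run until the 250 kDa marker is well into it. Wet transfer onto methanol-activated 0.45 micron PVDF overnight at 30 V and 4°C, using Tris-glycine buffer with 10% methanol and 0.05% SDS to help large proteins elute. If you only have semi-dry, use the low-percentage gel and the high molecular weight programme, extended as far as the manufacturer allows.

Load 30 to 50 micrograms, lysed on ice with fresh protease inhibitors and briefly sonicated. Heat in reducing LDS buffer at 70°C for ten minutes, since boiling can aggregate large proteins. For a multipass membrane protein, try 37°C for 30 minutes instead. Incubate with primary overnight at 4°C and use a sensitive ECL substrate. Actin may run off, so normalise to vinculin or total protein.

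Try this first on spare control lysate alongside a cell line known to express the target, and Coomassie stain the gel afterwards. Large proteins left behind mean transfer still needs work. If only the cell line gives a band, expression in your T cells is probably low, so check whether activation raises it or enrich by immunoprecipitation. If neither does despite good transfer, try a knockout-validated antibody. Flow cytometry or targeted mass spectrometry is the fallback.

For the final blot, harvest about a week after editing so existing protein has turned over, and run control lysate at 100%, 50%, 25% and 12.5% to show how much loss you can detect. A faint residual band is expected with 85% frameshifts. Keep the membrane whole so you can spot truncated products, ideally with an antibody that binds downstream of the cut.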